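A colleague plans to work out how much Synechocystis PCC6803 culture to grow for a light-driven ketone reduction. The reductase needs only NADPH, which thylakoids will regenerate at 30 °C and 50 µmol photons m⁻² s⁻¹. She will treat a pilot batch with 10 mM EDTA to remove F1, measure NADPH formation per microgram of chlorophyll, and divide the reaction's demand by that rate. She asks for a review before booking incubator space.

This calculation would call for about twice as much thylakoid material as the reaction needs. After 10 mM EDTA, these membranes retain hardly any phycobilisomes, and the shortage of light-harvesting antennae holds their output to roughly a third above the untreated rate. Resupplying the antennae approximately doubles the number she will divide by.

The pilot therefore needs one more stage. Once the EDTA has been washed out and replaced with 10 mM MgCl₂, she should dilute to 5 µg chlorophyll/mL and add purified phycobilisomes to give 18 µg/mL phycocyanin and 9 µg/mL allophycocyanin. The mixture should stand for 20 minutes at room temperature, away from light, before the membranes are spun down for the A340 assay.

Her culture estimate must also cover antenna purification. Every milligram of chlorophyll takes 3.6 mg phycocyanin and 1.8 mg allophycocyanin, and a double dose buys no extra speed. I recommend booking the space on the basis of the reconstituted rate plus that requirement, and preparing the production batches the same way.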